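Can a step do everything you asked of it and still hand you the wrong material? Biochemists who return copper and zinc to the enzyme SOD1 can recover full metal content and activity while also oxidizing its cysteines. The protein may then fail to clump, possibly because of that damage, and the metals get the credit. Success at one site says little about the rest of a molecule, which brings me to your project.

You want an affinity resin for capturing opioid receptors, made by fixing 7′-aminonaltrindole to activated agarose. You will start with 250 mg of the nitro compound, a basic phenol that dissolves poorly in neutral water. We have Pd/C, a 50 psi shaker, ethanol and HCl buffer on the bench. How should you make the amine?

Whatever you add for solubility will also meet the catalyst and every sensitive position in your molecule, and may leave its mark. Nitro reduction is your metal loading, and the phenol ring your cysteines. An amine altered there could still attach, and you would credit the mixed resin's behavior to one ligand.

As it happens, hydrogenating this compound over Pd/C in HCl buffer can produce a monochlorinated amine, probably on that ring. Nobody has established how.

So dissolve the free base with acetic acid and hydrogenate that. Examine the crude by positive-ion LC-MS, expecting 430.21. Don't call a stray peak over-reduction until you have looked for 464.17 and 466.17 at about three to one. Remove any chlorinated amine before it touches the agarose, because afterwards you cannot separate it.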